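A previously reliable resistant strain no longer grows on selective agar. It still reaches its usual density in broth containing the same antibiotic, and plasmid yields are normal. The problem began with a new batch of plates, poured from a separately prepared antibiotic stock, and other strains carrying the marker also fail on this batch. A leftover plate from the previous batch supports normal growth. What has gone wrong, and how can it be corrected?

The new plates are at fault, most likely because they contain too much antibiotic. Normal growth in selective broth and on the old plate clears the strain. The possible causes, in order, are:

1. The stock was too concentrated or too much was added, often through a tenfold slip. Check the weighing, units and dilution, then remake it.
2. The stock contains the wrong antibiotic. Check the source bottle and remake it from verified powder.
3. The agar base was made incorrectly or received too much solvent. Prepare fresh medium and use a 1,000× stock.

To distinguish these, split one fresh batch of agar three ways, adding no antibiotic, the stock that works in broth, or the suspect stock. Streak a resistant strain and a sensitive host on each. If the resistant strain fails only with the suspect stock, that stock is wrong. If it grows on all three, the mistake occurred when the failed batch was prepared. If it fails on all three, replace the base ingredients.

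Discard the bad plates and repour with a verified stock, mixing it in at about 50 to 55 °C. If plates are needed today, spread the working stock onto plain agar at the usual final concentration and let it soak in. Test future batches with both strains before the old plates run out.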